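Four bands on an RT-PCR gel would tempt me to report four splice isoforms. There may be only two. Strands from the long and short products can anneal to each other, leaving loops that probably slow them in agarose, so the amplification itself supplies the upper bands.

I could be fooled just as easily by heating a biaryl with thiolate to unmask two sulfurs. It can lose one sulfur and close a ring, possibly because that ring is aromatic. The methyl NMR signals vanish just as expected. The mechanisms differ, but each procedure makes something new that has a believable identity waiting for it.

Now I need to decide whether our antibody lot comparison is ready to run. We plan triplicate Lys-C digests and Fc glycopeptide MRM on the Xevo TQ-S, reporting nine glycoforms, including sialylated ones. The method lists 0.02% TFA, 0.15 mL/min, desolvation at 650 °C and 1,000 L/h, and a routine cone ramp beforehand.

The hot source corresponds to the thermocycler or the flask. A glycopeptide that loses sialic acid there has the mass of another glycoform on my list. I would understate sialylation, overstate the smaller forms, and see nothing odd in the triplicates.

The plan isn't ready. Neither story tells me which knob to turn, but on this instrument fragmentation can track desolvation temperature and gas flow, and capillary voltage more weakly, rather than cone or offset. The damage probably occurs during spraying and drying, so our ramp could be level while losses continue.

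I'll take a pure sialylated glycopeptide and calculate F = D/(D + P), with P its intact area and D the coeluting area lacking one sialic acid. I'll run a three-factor design with replicated center points near 400 °C, 400 L/h and 3 kV, model both F and P, and approve settings that minimize F with enough signal.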